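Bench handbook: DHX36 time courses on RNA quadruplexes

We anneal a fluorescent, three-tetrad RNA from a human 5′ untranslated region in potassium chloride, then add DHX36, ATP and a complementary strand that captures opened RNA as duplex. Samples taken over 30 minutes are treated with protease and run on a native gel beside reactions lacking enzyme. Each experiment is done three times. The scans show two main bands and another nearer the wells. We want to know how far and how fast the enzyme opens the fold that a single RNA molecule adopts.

A hasty result would credit all the duplex to unfolding of the intramolecular quadruplex. G-rich RNA can also form intermolecular quadruplexes, which yield the same duplex and can supply all of it. Subtracting the control does not correct this, and omitting the upper band from the total inflates the estimate further.

1. Assign the bands, because mobility alone can mislead. Intramolecular quadruplex (M) usually runs fastest, then duplex (D), then intermolecular quadruplex (H). Run folded RNA alone, a duplex marker and RNA annealed in lithium, where H should diminish. A band present without protein is not an enzyme complex.
2. Quantify every band in every lane, including time zero and controls. Set T = M + D + H, plus any other RNA species. Calculate m = M/T, d = D/T and h = H/T, which cancels loading differences.
3. Plot all three fractions against time, with and without DHX36, to reveal which is consumed.
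4. Calculate intramolecular unfolding as U(t) = 1 − m(t)/m(0), and treat h likewise. This step matters most, because it measures each fold from its own band.
5. Test across replicates whether m falls, and whether it falls more than with trap alone, since the trap can capture RNA unaided. If m stays flat, report no detectable intramolecular unfolding, however strong the duplex.
6. Fit each declining fraction to f(t) = c + A·exp(−kt). Report the apparent rate k with the starting abundance, so readers know how much RNA it describes.
7. Compare the gain in d with each loss, in size and rate, to identify its source. The losses always sum to the gain, so that balance proves nothing.
8. If m stays flat, test a less stable, two-tetrad quadruplex to confirm enzyme activity.

Evidence for selective unfolding is narrow, so check each enzyme and substrate. The gel misses opening that reverses before capture, and shows only net change if the forms interconvert.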